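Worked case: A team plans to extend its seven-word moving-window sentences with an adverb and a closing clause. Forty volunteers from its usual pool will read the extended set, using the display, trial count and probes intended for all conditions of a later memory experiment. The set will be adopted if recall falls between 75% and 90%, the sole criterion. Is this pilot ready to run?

Adding to a task can change how people perform the parts that were already there, possibly because they divide their time differently. In moving-window reading, unchanged words can be read about a quarter faster in longer sentences, even with recall tested throughout. That misleads whenever reading times from different lengths are compared and the gap is attributed to something else.

These volunteers may well speed up. The decision, however, rests only on how accurately the extended sentences are recalled. Any influence of quicker reading on recall properly belongs in that figure, because the later experiment will use the same sentences under the same conditions.

The pilot is ready, and needs no short-sentence control. The team should run the forty volunteers, score recall as usual, and adopt the set if accuracy lies within the chosen range.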